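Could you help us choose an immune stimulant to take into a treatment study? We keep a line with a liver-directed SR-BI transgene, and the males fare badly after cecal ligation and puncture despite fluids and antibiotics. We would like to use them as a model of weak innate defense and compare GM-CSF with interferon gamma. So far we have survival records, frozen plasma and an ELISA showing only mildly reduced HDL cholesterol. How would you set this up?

First establish whether these mice model weak innate defense at all. Mouse adrenals rely on HDL cholesterol, and excess liver SR-BI can strip their reserves before any illness, even with little transgene expression in the gland. You could be testing immune drugs against a steroid shortage.

1. Don't take comfort from the ELISA. HDL assays can disagree widely, so run it alongside an enzymatic assay on the same plasma, with sex-matched controls. Neither measures adrenal stores.

2. Stain adrenal cryosections with Oil Red O at baseline and 24 hours after surgery, using about five mice per group. Calculate 100 × droplet area / cortical area. Depleted sections look blank, so counterstain and include wild-type tissue in every batch.

3. Compare corticosterone during sepsis in about eight mice per genotype. A rise alone does not show adequacy.

4. Run four survival arms, with steroids and vehicle in both transgenics and wild-types. This matters most. Allow roughly 15 to 20 mice per arm for a large rescue, and more to test a genotype-by-treatment interaction.

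5. Straight after surgery, inject 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline containing 3% dimethyl sulfoxide. Give half doses daily for four more days. Add a glucocorticoid-only arm to learn whether that suffices.

6. Measure benefit against the vehicle arm of the same genotype. Steroids can worsen wild-type survival, erasing the gap without helping any transgenic.

7. Check that any rescue fits the lipid and hormone findings, since steroids also damp inflammation directly.

If all three agree, the adrenals probably contribute, and the unsupplemented line is a poor basis for choosing a stimulant. If replacement does nothing, pursue other mechanisms, including immunity. Support for this approach is limited to males with early, antibiotic-treated sepsis, so let your own measurements decide.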